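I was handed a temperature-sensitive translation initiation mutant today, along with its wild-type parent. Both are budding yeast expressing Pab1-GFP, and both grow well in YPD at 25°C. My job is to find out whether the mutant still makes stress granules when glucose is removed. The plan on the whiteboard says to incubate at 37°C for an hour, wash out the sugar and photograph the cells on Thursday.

That hour is what I need to change. It can inhibit granule formation by itself. Against unshifted cells my mutant could look falsely defective, and against an equally suppressed parent a true defect could vanish.

I'll split both mid-log cultures, keep half at 25°C, and resuspend the rest in YPD already at 37°C for just 10 minutes. Each half then gets 10 minutes in glucose-free or glucose-containing medium at its own temperature. I'll image straight away and count coded samples, at least 100 cells each, from three independent cultures.

My measure is the starved percentage with foci minus the fed percentage. I'll believe a defect if warming lowers it much more in the mutant than in the parent.

Support for these timings is thin, so before Thursday I'll give the parent 0, 10, 20, 30 and 60 minutes of heat and see which holds preserve its response. Sparse granules will mean shortening or cooling the hold, with starvation unchanged.

If the mutant looks normal, I'll try an hour at 33°C and confirm inactivation before calling it negative.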